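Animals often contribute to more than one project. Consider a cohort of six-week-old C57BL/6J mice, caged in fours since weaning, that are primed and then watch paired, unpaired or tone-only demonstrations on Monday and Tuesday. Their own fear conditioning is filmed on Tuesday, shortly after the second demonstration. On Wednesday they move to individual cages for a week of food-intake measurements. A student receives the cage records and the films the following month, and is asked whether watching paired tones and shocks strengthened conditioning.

The timing of a housing change determines whether it can affect a behavioral result. C57BL/6J observers that live alone from about a day before observation can acquire fear less strongly, which is why they are kept with familiar companions before and between sessions. In this cohort, individual housing began the day after the last film was made. It cannot have altered the recorded behavior, and the standard analysis applies to every animal.

The student should first conceal the group labels and mark the onset of each of the ten tones. The first five are presented alone and are scored for their full 30 seconds. The remaining five end in a two-second shock and are scored for the preceding 28 seconds, so that the reaction to the shock is excluded. Within each window, the student totals the time with no movement other than respiration and applies this formula:

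Percent freezing = 100 × time immobile ÷ length of window.

Next, the trials are divided according to what the mouse has experienced. Through the scoring window of trial 6, it has never felt a shock following the tone, so trials 1–6 index fear acquired socially. Trials 7–10 follow one to four direct pairings and index its own acquisition. Each mouse receives a mean for each block.

The labels are then restored and the conditions compared, allowing for the clustering of mice within their original cages. Higher freezing on trials 7–10 after paired demonstrations than after tone-only demonstrations indicates a boost. An advantage over the unpaired condition shows that the boost goes beyond the general effect of witnessing distress.

Finally, the student should inspect the curves for a ceiling, since groups near 100% cannot be told apart, and report each difference with its confidence interval. The animals are correctly described as group-housed for this experiment.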